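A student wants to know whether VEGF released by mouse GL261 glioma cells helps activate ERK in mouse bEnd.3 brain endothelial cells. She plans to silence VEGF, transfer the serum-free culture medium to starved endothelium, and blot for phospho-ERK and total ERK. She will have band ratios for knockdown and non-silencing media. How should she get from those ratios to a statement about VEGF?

Start with what sets a band's intensity. As a simple model, let the response above baseline be R = c/(K + c), expressed as a fraction of the maximum, where c is the factor's concentration and K gives half the maximal response. If silencing leaves a fraction f, the knockdown response is fc/(K + fc).

When fc is still well above K, both responses approach 1. For illustration, c = 100K and f = 0.1 give 0.99 and 0.91, which a blot would struggle to separate.

Now dilute both media twentyfold. The concentrations become 5K and 0.5K, and the responses become 0.83 and 0.33. The same knockdown opens a wide gap. Dilute too far, however, and both responses approach zero. It follows that matching bands from undiluted media cannot rule a factor out, and that both media must also be compared at one shared, lower strength.

Saturation is only one possible way for real medium to hide a knockdown. A 1:20 dilution does show the effect of IL-8 silencing in human U87 medium on brain endothelium. Whether mouse VEGF needs dilution is unknown, but it costs only a few lanes, so she should proceed as follows.

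1. Match producer cell numbers, since fewer cells could weaken the entire medium.
2. Confirm VEGF depletion by ELISA for several independent siRNAs.
3. Run control and knockdown media together, undiluted and at 1:20 in serum-free medium, with serum-free medium alone as the baseline. Report both strengths.
4. If undiluted media clearly differ, accept that VEGF contributes.
5. If neither pair differs, try adjusting the dilution until the control response is partial. If they still match, test a VEGF-neutralising antibody.
6. If only diluted media differ, stay at that dilution and add recombinant VEGF to the knockdown medium, up to the diluted control's level. If phospho-ERK returns to the control value, attribute the difference to VEGF at that dose.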